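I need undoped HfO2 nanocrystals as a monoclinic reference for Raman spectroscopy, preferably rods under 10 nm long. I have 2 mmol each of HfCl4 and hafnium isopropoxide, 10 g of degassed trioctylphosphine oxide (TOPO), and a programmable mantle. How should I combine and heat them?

The choice is whether the reactants sit through the warm-up, which matters when something unwanted can form before the set point is reached. In this chemistry, gradual heating gives monoclinic rods, probably by nucleation between 200 and 340 °C. Anyone seeking tetragonal dots must therefore drop the premixed solids into TOPO already at 340–390 °C, with the hotter end giving slightly smaller ones.

You want monoclinic rods, however, so the ordinary ramp makes exactly your product. Combine the precursors with the TOPO at 180 °C under argon, heat at 5 °C/min to 340 °C, and hold for two hours. Cool to about 80 °C and wash with acetone. Expect rods of roughly 8 by 3 nm.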